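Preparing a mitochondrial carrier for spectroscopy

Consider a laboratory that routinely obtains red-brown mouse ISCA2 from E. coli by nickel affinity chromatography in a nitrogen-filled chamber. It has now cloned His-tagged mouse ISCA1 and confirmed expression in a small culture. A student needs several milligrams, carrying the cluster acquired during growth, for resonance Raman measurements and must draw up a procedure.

Begin ISCA1 purification in cold buffers in air, and keep ISCA2 in the chamber. Paralogs need not tolerate the same handling. Tagged ISCA1 may precipitate during anaerobic work, yet emerge from aerobic purification with close to one transferable [2Fe–2S] cluster per dimer. Because laboratories report mixed outcomes, and buffers may matter, verify the choice by processing half of one pellet in each atmosphere with the same solutions.

Examine the UV-visible spectra first; ISCA1 should absorb near 320 and 420 nm. Elemental analysis cannot replace this comparison, since oxygen may convert a cluster or move it to other cysteines while the protein remains loaded. Where the spectra disagree, prefer the anaerobic product. Where they agree, select the greater cluster yield:

Yield = moles of soluble monomer × min(iron per monomer, sulfide per monomer) / 2.

Where only the aerobic product is recovered, establish the cluster type independently. Mössbauer spectra of intact ⁵⁷Fe-labeled cells, with and without induction, reveal the form made in E. coli, although not necessarily the mitochondrial form.

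The assay atmosphere is a separate decision, and cluster transfer is measured anaerobically after either purification.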